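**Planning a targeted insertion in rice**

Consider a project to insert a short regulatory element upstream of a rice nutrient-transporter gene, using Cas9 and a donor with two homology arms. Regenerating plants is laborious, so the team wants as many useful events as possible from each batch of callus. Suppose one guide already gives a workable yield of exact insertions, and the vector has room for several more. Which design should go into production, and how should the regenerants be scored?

The usual approach is to add guides and keep whichever construct gives the most plants positive at one insertion junction. Its flaw is that the assay also counts alleles that are correct at one end and wrong at the other. The apparent winner may therefore supply fewer usable plants.

In Arabidopsis, at the ROS1 locus, one guide is sufficient for efficient knock-in, and raising the cassette number to three or four lowers precise yield severalfold. Junction positives nevertheless remain abundant. This effect is known for floral dip into a line expressing Cas9 in the egg cell, and outcomes differ between laboratories. It is not established that a good single guide predicts the same response in rice callus, so the team should make a direct comparison.

First, prepare one vector with a single cassette of the best guide and another with three. Keep the donor, Cas9 source and rice variety the same, and transform the two in parallel.

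Second, collect enough independent transformants to compare uncommon events. Several hundred per construct is the starting point in Arabidopsis, and more are needed when precise insertion is rarer than a few percent.

Third, identify candidates by junction PCR, keeping a record of how many transformants were tested.

Fourth, amplify every candidate with primers in the genomic DNA beyond both homology arms. Accept an event only when this gives the correct full-length allele. This step has the greatest bearing on the decision, because junction rates are a poor guide to precise yield across constructs with different cassette numbers.

Finally, calculate accepted events divided by independent transformants tested for each vector, and select on that figure.

Production should continue with the working single-cassette vector, and move to three cassettes only if they deliver a higher rate of complete, correct insertions.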